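A probe is known to be specific only against the alternatives that somebody tried. Take Nb37, a biosensor used to report the signalling protein Gs. It also responds when the related Gq/11 proteins are activated, so a receptor that engages both seems to drive more Gs than it does. Pharmacologists must block Gq/11 and measure what remains.

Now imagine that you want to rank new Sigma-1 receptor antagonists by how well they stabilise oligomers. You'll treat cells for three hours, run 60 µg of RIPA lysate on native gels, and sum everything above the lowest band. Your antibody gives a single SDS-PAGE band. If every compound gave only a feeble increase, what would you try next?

Before raising the doses, ask where that antibody earned its reputation. It was tested on unfolded proteins, and, like the sensor meeting a second pathway, it may answer to more when offered native complexes. Any such signal swells your untreated baseline, so a powerful compound looks weak.

On these blots, the strong top band is probably just such background. It can survive receptor knockout, and it fades at lower loads. Nobody knows its source, so you have no inhibitor to reach for, and must remove the true target instead.

Put knockout beside wild type at 25 and 60 µg, and keep only the regions that the knockout loses. Include 2 µM BD-1047, a known antagonist, which should shift signal from the lower protomer region, P, into the middle oligomer region, O. Then rank your compounds by O/(O+P), leaving the top out.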